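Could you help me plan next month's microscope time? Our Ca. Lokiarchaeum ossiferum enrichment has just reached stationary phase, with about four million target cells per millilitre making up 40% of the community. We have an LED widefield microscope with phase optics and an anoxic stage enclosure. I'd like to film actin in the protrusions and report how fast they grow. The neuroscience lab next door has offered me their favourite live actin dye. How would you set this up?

A fluorescent actin movie arises when a probe enters cells and binds filaments, which can also alter their behaviour. Success in neurons predicts little about either labelling or disturbance in your archaea. SiR-actin and FastAct_X give almost no signal in Lokiarchaeum, so order the original SPY650-FastAct, with no X, which lights up bodies and moving protrusions.

Divide your culture and add stock at 1:1,000 to one portion. Seal both anaerobically in uncoated glass chambers, since poly-L-lysine slows movement, and wait at least three hours. Film near 22 °C under anoxic gas, taking 50 ms exposures at 640 nm every 10–30 seconds. Unstained cells and bacterial partners should stay dark, and swinholide A at 100–250 ng/ml should dim a separate stained aliquot.

Take the growth rate you publish from phase-contrast movies of the unstained portion, because labelled protrusions grow only about half as fast. Align on cell bodies, draw kymographs, and divide length change by time. That slowdown rests on little evidence, so report your own stained-to-unstained ratio too.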